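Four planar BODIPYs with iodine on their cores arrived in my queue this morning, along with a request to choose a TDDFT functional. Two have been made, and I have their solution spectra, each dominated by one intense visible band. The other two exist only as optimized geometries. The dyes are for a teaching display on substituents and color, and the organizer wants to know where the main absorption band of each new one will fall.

The usual approach is to choose whichever functional best follows the measured bright bands, and its weakness is that it leaves dark states untested. That becomes serious when simulating triplet formation in core-iodinated dyes. Their low ππ* states couple weakly to each other, and the strong spin–orbit partners are high iodine lone-pair charge-transfer states, which B3LYP can underestimate by more than 1 eV. For such dynamics I would have to validate and include those states, along with the C–I σ* excitations.

Here, though, the requested quantity is the position of an intense, spin-allowed ππ* band. No crossing rate or triplet yield enters the answer. Spin–orbit mixing with distant states should move that band by much less than the ordinary TDDFT error, so the bright singlets are the proper benchmark. I'll proceed in the normal way.

1. I'll make sure all four geometries are minima obtained at the same level of theory.

2. I'll compute about five singlets for each known dye with B3LYP and a couple of other hybrids, using one triple-zeta basis, an iodine pseudopotential and a continuum model of the solvent.

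3. I'll identify the main transition from its oscillator strength and orbitals, then compare it with the measured maximum in electronvolts.

4. I'll take the functional that best reproduces the two bands and the shift between them. If that is B3LYP, I'm happy to use it.

5. I'll calculate the new dyes identically, confirm that the bright transition keeps its character, and add the mean measured-minus-calculated offset from the known pair.

6. I'll convert the corrected energies using wavelength in nm = 1240/energy in eV.

Two reference dyes make a thin calibration, so the organizer will get approximate wavelengths. A spectrum of the first new dye to be made will show how well the offset transfers.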